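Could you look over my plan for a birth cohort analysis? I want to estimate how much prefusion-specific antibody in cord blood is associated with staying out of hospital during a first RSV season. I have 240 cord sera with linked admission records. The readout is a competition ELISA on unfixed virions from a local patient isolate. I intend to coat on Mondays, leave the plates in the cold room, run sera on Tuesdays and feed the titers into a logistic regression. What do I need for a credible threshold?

Many RSV clinical isolates are less stable at 4 °C than at 20 °C. A day in the cold room can strip a sensitive isolate of much of its prefusion signal without changing total F. Your titers would probably read low, and the regression would carry that error into your threshold, so settle the coating first.

Start by coating in PBS for one to two hours at a controlled 20 °C. Use the plates immediately, with no refrigeration after blocking.

Before spending cord sera, compare both temperatures at baseline, 12 hours, 24 hours and your planned duration, counting any cold purification. Probe triplicate wells with prefusion-specific AM22 (P) and matching wells with palivizumab (T), which binds both conformations. Subtract background, calculate P/(P + T) and divide by the baseline value. Adopt the condition with the best retention and adequate total signal, and carry both antibodies on every cohort plate.

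The conformational evidence is narrow and concerns suspended virus, so your plates may behave differently. Keep the Monday coating only if its index stays near baseline.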